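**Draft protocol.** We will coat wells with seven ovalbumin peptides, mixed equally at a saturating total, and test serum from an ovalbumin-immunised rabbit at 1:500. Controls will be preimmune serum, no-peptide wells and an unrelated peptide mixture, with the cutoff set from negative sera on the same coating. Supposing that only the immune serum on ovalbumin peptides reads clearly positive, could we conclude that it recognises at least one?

**Comments.** Seven ingredients occupy one limited surface, and such crowding tends to shrink each contribution. Peptide pools typically read below a serum's best peptide despite plentiful antigen, probably because bivalent binding is lost, and moderate peptides forfeit more positives than strong ones. The effect varies among labs, so interpreting a negative would require checking that serum in separate wells.

Your question concerns only a positive, though. Crowding may well reduce the reading, but that loss cannot create specific binding. The conclusion would hold.

1. Run the mixture as drafted.
2. Subtract the no-peptide background and apply the planned cutoff.
3. Report a clear positive as recognition of at least one of the seven peptides.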